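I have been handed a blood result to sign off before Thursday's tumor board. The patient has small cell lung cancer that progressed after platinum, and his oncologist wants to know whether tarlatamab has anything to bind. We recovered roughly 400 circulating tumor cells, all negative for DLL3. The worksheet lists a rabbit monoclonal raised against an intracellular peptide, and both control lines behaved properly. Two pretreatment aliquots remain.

The word "intracellular" stops me, because tarlatamab binds outside. Splicing could alter the tail and blank all 400 cells in a tumor that would still respond. Evidence for this is slim, but control lines cannot reveal his splicing, so I need to check. I will stain one aliquot, unpermeabilized, for the extracellular domain, and sequence the tail-encoding RNA from the other beside a positive control. Surface signal plus altered splicing would suggest a false negative. Meanwhile, I will report "cytoplasmic epitope not detected, drug binding undetermined" and advise against excluding him on this stain.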